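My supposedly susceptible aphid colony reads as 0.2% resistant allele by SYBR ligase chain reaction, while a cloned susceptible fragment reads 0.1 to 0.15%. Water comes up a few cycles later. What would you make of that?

I'd read that as assay background, with no convincing evidence of resistance. Your clone should contain no resistant allele, so its 0.1 to 0.15% marks the assay's floor, and 0.2% is only about a cycle or less away.

Water coming up later is normal in SYBR LCR, because probes ligate slightly without template. Susceptible DNA adds some mismatch ligation, and genomic DNA can give a little more background than a clean clone.

If the distinction matters, I'd do the following:

- Run several independent colony extracts beside the clone at matched target copy numbers, since unequal input could explain the whole difference.
- Use eight or so susceptible replicates to set a cutoff at their mean plus three standard deviations. Include 0.2, 0.5 and 1% spikes to see what you can really distinguish. If you need a lower floor, try the shortest reliable ligation step and fluorescence read hold, since false ligation probably continues even during a hot read, then recheck the cutoff and spikes.
- If the colony consistently exceeds the cutoff, test pools of 10 to 20 aphids. One heterozygote in 20 gives 2.5%, so real carriers produce occasional strong positives while background stays uniformly low. A true 0.2% means about one heterozygote in 250, so you would need around 750 aphids for a 95% chance of catching one.

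Check how many aphids went into the original extract, too. If it was 50 or fewer, one similarly sized heterozygote should have given at least 1%, which makes 0.2% hard to explain as a carrier.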